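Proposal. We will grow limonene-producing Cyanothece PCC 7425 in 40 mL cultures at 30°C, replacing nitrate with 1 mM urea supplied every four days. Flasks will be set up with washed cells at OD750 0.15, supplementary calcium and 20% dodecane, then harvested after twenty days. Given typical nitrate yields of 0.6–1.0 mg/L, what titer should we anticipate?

Review. Urea overdose is the obvious concern, but your doses stay below the 2 mM above which healthy growth shortens.

My concern is that solvent tolerance is being borrowed from another medium. A treatment can appear benign until something else is asked of the organism, as when steroid-treated fish larvae keep intact muscle at rest but tear fibres when warmed into swimming. Here nitrate gives the reassuring picture, and a forecast based on it will be too high.

For unknown reasons, dodecane inhibits dilute urea cultures, and the setback outweighs the limonene caught early. Please add it at about 72 hours, and recheck tolerance in the new medium against immediate and no overlay, in triplicate. Even with that delay, budget for no more than roughly 0.3–0.5 mg/L.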